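A biofilm assay is meant to tell you how much bacterial growth clings to a surface. With Acinetobacter, it also tells you whether the starter culture was shaken. Unshaken starters give much more biofilm on glass, even after dilution to the same density, probably because accumulated signals have readied the cells to attach.

Now take yeast waiting in slow continuous culture for a run at near-zero growth. Keep it waiting longer, perhaps because equipment is busy, and its later viability and yield can fall, for reasons unknown. In each case, a step that looked like mere preparation helps to set the result.

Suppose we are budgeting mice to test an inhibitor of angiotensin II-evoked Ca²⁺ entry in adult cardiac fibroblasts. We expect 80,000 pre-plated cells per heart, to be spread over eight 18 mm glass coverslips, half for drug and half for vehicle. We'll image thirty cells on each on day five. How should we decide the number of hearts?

You'll want a pilot and a power calculation. But our preparation has its own starter culture and waiting period, namely several days at about 40 cells/mm². Microbes can't tell us what that does. We have to know that these fibroblasts, when sparse, become myofibroblast-like in about five days, with less Ca²⁺ release and potentially no measurable entry. The cause is unknown. With nothing to inhibit, a good drug would look useless however many mice we used.

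So fix the plating first, which costs no extra cells. Deliver each coverslip's 10,000 in a 10 µL drop on dry glass, let them attach for 1–2 hours in a humid incubator, and add 1–2 mL of medium. Your working target is above 300 cells/mm². Confirm that vehicle controls show a sustained rise when Ca²⁺ is restored, and use the variation between hearts in that pilot to calculate how many you need.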